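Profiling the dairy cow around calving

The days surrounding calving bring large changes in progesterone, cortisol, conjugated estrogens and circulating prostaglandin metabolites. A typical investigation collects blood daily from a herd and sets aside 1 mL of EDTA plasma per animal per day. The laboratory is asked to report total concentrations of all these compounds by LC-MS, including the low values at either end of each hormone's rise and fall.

The significant word in this request is "total." Much of the steroid in plasma travels on albumin and other carriers, and can accompany them when they are precipitated. Although phosphoric acid seems a natural way to detach it, that treatment can diminish recovery across a mixed panel. Proteolysis tends to increase it, presumably by dismantling the carriers.

To 1 mL of plasma containing internal standards, the analyst adds 20 µL apiece of 20 mg/mL proteinase K and 0.25 M calcium chloride. The unacidified mixture is agitated for a quarter of an hour at 37 °C. Protein is then precipitated with 0.5 mL of 0.1 M zinc sulfate and 1 mL of cold methanol and removed by refrigerated centrifugation. Five parts of supernatant to three of water yield roughly 25% methanol, weak enough for retention on 40 mg of conditioned HLB. Water and 5% acetonitrile serve as washes, and acetonitrile as the eluent.

Experience with this technique is limited. Its value in cattle should be established from endogenous yields in digested and untreated plasma, since spikes in stripped plasma may not mimic native binding.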